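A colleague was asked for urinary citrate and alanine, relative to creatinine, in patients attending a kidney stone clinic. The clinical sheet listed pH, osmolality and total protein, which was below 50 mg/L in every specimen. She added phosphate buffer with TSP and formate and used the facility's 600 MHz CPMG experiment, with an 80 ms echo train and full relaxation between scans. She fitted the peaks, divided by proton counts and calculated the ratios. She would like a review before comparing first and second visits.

Her calculation is appropriate, and the comparison can proceed.

The thing to ask about CPMG data from a kidney clinic is how much protein was in the tube. With heavy proteinuria, albumin reaches grams per litre, and metabolites that bind it briefly give smaller, broader peaks. Creatinine is among them, so even the denominator of a ratio can be wrong. For such specimens, one measures how much wider each line is than in a protein-free standard, subtracts the shimming difference shown by formate, and multiplies the concentration by about 1 + 0.567 times the remainder in Hz.

These specimens contain less than 50 mg/L of protein. Even if all of it were albumin, that would be under 1 µM, far too little to hide a meaningful share of these metabolites. Differences in width here would have other causes, such as shimming or citrate's interaction with metal ions, and converting them into protein-binding factors would add error.

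She should give the fits the usual inspection for overlap, keep her ratios, and pair the visits by patient.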